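Dear student,

A 190-base-pair PCR product from Arctic seawater looks just right for the diatom *Pseudo-nitzschia*. Yet it comes from another genus, which the supposedly selective primers also match. Including it shrinks every true species' share of the total.

In irradiated brain, the stain NG2 is used to count dividing precursors of myelin-making cells, but it can also label dividing immune cells, swelling the tally. In both cases, a trusted identifier meets something that its validation overlooked.

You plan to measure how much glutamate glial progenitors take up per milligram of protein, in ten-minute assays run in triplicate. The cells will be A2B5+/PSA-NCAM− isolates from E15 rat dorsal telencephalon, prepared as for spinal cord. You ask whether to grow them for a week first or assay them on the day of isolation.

You too would be relying on an identifier in unfamiliar territory, where it may gather more than one kind of cell. Extra cells would enlarge your protein denominator, like the stray diatom, and could add activity, like the immune cells. The rate could err either way, and wouldn't belong to progenitors.

Take the week. Close to four in five of those fresh cells are postmitotic neurons, and reselecting on the same antigens keeps them. Seven days on fibronectin/laminin in serum-free defined medium with 10 ng/mL bFGF, including two passages, clears them because they attach and survive poorly. Verify that a spare well is βIII-tubulin-negative, then report uptake for culture-expanded progenitors.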